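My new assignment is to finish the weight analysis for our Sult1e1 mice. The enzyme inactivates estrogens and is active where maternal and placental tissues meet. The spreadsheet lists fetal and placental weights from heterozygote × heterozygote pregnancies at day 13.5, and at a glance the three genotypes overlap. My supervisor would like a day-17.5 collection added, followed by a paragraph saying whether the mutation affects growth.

What would overlap actually tell me? All three genotypes could be normal, or all could be equally affected. Every fetus here had a heterozygous mother, and this enzyme could alter hormone exposure throughout her uterus. I have no unaffected pregnancy to compare with.

I need wild-type × wild-type litters from our own colony, with breeders matched for age and parity. They must run alongside new intercrosses, including a repeat of day 13.5. The spreadsheet's between-litter variance will tell me how many dams to request.

At each age I'll fit cross, genotype, sex and litter size, plus a random litter term. Calling nulls N, their wild-type littermates L and the separately bred wild types W, I want N − L for fetal genotype, L − W for the shared effect, and N − W overall. L and W must never be pooled.

The precedent is only Dio3 on one background, so L − W might be tightly around zero, in which case littermates will do. If they differ, I'll check plug timing and litter sizes and report both baselines. Locating the cause would take reciprocal crosses or embryo transfer.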